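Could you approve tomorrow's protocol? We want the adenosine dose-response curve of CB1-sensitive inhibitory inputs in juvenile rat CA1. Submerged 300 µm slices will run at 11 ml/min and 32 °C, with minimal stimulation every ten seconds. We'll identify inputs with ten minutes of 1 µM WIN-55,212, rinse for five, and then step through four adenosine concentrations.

One thing needs changing. Your reference level comes just after prolonged exposure to a lipid-soluble agent. Such agents leave slowly, probably because they have accumulated in the tissue, so the reference is neither untreated nor necessarily steady. Every adenosine response would be scaled to an input still inhibited by WIN, and any slow recovery would make the later doses look too weak.

Ten minutes buys you a steady-state response that identification doesn't require. Stop the 1 µM WIN at two minutes, even if the current is still falling. Average the sweeps over the dip, counting failures, and look for a drop of roughly 40%, though inputs vary widely. At your flow and temperature, about five minutes of drug-free solution can then restore the response, with no antagonist. Begin adenosine only when the mean holds within its pre-WIN range, and extend the wash or abandon the cell if it won't.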